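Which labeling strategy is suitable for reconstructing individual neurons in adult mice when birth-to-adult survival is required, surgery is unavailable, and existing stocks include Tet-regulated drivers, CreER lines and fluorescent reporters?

Use a CreER line specific to your neurons, crossed to a bright Cre reporter, with one low postnatal tamoxifen dose. This gives sparse, permanent labeling without surgery and avoids the delivery problems caused by prenatal tamoxifen.

Pilot roughly 1, 5 and 25 mg/kg intraperitoneally around weaning, alongside an oil-only control, and examine tissue three to four weeks later. Choose the dose that leaves arbors separate. Sensitive reporters such as Ai14 can label enough cells through leak alone.

Cytoplasmic tdTomato suits dendrites, while membrane-targeted fluorophores show fine axons better. Trace in cleared tissue or thick serial sections, immunostaining if the tips are faint.

If labeling stays too dense, try a less sensitive reporter. If you have or can obtain tetO-CreER, a Tet driver adds doxycycline as a second control over density. With rtTA, compare starting doxycycline around embryonic day 3 with a later start, since an idle tetO promoter may become silenced during development in some lines.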